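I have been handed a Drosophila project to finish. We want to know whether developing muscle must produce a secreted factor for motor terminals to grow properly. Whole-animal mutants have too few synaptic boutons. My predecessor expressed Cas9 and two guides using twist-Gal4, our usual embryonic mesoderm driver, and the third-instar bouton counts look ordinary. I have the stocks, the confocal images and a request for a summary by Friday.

Most people would cross muscle off and try a neuronal driver next. That assumes that early Cas9 expression destroyed the gene, and I have no evidence that it did. Uncut alleles and functional in-frame repairs could keep the factor flowing, especially in fibers with many nuclei. As with Cre, an early standard driver can miss what a later one reveals.

So I need to measure loss in muscle while the terminals grow, by sequencing the target sites from isolated muscle nuclei and staining for the product. A UAS-GFP signal would only show me where Gal4 works. If a fraction p of alleles is inactivated, the null fraction of diploid nuclei lies between max(0, 2p − 1) and p.

I will also repeat with an independent muscle driver, even a later one, alongside controls without guides. I will score several larval stages and record the fraction of animals affected. Reports on switching drivers are mixed, so I must compare editing under both myself.

Friday's summary will say that no defect was detected in this genotype at third instar, and that a muscle requirement remains open.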